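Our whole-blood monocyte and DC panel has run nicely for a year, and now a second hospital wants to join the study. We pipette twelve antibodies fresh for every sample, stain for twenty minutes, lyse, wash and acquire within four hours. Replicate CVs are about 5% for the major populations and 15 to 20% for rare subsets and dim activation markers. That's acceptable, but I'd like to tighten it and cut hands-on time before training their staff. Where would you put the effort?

I'd put it into replacing the twelve pipetting steps with a single premade cocktail, ideally dried in single-use tubes from one lot for both hospitals. That saves the most time and removes the step new staff are likeliest to get wrong. BD and Beckman Coulter both offer custom dried panels, but ask now about lead times, minimum orders and your conjugates.

If the study is too small to justify that, make a weekly liquid cocktail and keep it dark at 4°C. Test it against fresh pipetting on days 0, 3 and 7, because tandems can degrade and polymer dyes can interact even with their staining buffer. Add any troublesome antibodies separately. Either way, bridge to your current method with about ten split samples so your first year's data remain comparable.

After that, I'd work in this order:

- Check event counts in the rare gates. Counting alone gives a 20% CV at 25 events, 10% at 100 and 5% at 400. If you're near that limit, stain more blood and acquire more of it, since premixing won't help.
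- Fix the time from draw to staining, ideally within two hours, with the same anticoagulant and temperature. Monocyte activation markers drift while blood waits.
- Match the cytometers using shared bead targets, and run the same stabilized control blood at both sites to track drift. Check that your dim markers survive stabilization.
- Gate centrally with one template, since analyst differences matter most for dim markers. Report median fluorescence where there's no distinct positive population.

Lyse/no-wash would save more time and suits absolute counts, but its higher background could hurt your dim markers, so I'd keep the wash.

Lock the method before training, then have both teams run three to five shared donors in triplicate at matched sample ages. Agree on acceptance limits beforehand, such as between-site differences under 10% for major populations and 20% for rare ones.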